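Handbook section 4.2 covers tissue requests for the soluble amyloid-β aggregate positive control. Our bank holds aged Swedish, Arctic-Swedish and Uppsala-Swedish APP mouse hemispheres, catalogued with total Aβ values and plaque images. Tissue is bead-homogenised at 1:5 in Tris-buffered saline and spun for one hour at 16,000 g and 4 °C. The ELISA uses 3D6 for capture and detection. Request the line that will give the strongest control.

1. Choose by plaque compactness and spin force, because total Aβ can rank lines backwards.
2. For 16,000 g, request Uppsala-Swedish tissue. Its rapidly aggregating Aβ forms diffuse deposits that probably shed fragments into the supernatant, while dense cores mostly pellet.
3. For 100,000 g, request either dense-plaque line, because the fragments sediment and the ranking can reverse.
4. Assay each candidate after both spins, because the evidence is limited.
5. Label the control "16,000 g aggregates", because strong signal can coexist with few small oligomers.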